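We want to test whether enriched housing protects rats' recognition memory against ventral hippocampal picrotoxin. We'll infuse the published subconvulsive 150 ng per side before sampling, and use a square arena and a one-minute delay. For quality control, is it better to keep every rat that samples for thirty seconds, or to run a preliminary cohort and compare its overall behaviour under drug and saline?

A pass mark would be your only guard against the unwanted effects of a borrowed dose. Cutoffs remove extreme cases, but groups can clear the same minimum and still differ greatly in their condition and their opportunity to learn. If enriched rats simply tolerate the infusion better, or keep exploring despite it, you would wrongly announce that their memory was protected.

Take the preliminary cohort. Ventral picrotoxin at 150 ng can leave most rats with wet dog shakes and reduce sampling even when nothing aversive is done to them, and 100 ng isn't reliably clean. Those effects would be leading explanations for lost preference. Published experience is inconsistent, which is why you need to look in both of your housing groups.

Observe from infusion through testing, covering the 5–30 minutes when signs emerge, and lower the dose if you find any. Compare sample exploration and line crossings between treatments, treating thirty seconds as only a rough guide. Add counterbalanced muscimol sessions, since your brief delay may still involve the dorsal hippocampus. Then keep recording signs in the full study, and check whether any apparent protection just follows fewer shakes or longer sampling.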